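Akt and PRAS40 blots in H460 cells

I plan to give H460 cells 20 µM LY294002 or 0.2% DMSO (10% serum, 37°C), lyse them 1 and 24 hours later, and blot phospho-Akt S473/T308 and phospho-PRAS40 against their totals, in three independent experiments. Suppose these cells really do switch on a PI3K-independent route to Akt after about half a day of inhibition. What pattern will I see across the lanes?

I start with the early lanes. At 20 µM, LY294002 should substantially inhibit PI3K even in 10% serum, and Akt is dephosphorylated within minutes once its input falls. One hour therefore samples inhibition, while 24 hours falls well after the proposed switch.

Could the late signal return simply because the drug has gone? That would be a serious worry with wortmannin, which is reactive and short-lived in medium. LY294002 is a much more stable, reversible inhibitor that is routinely used for day-long treatments. Most of the active drug would have to disappear to give a strong rebound, and I think that is unlikely with cells in a normal volume of medium. If I wanted to demonstrate this, I could add fresh inhibitor for the last hour, or put the 24-hour medium on untreated cells.

I also wonder whether the drug could hide the new route, since LY294002 inhibits mTOR and DNA-PK at this concentration, and both can phosphorylate S473. That could limit recovery at this site if the bypass relies on them. But a route that really reactivates Akt in the drug's presence should still show up at T308 and at the Akt substrate site, PRAS40 T246, so this affects the relative band strengths more than the overall reading.

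I expect strong phospho-Akt and phospho-PRAS40 bands in the DMSO lanes at both times, a marked fall in all three signals after 1 hour of LY294002, and a clear return at 24 hours relative to the time-matched DMSO lane. Recovery may be partial and need not be equal at S473 and T308. Total Akt and PRAS40 should stay roughly steady. That fall and rebound is the pattern the proposed route predicts, and its persistence after fresh inhibitor would strengthen the case for PI3K independence.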